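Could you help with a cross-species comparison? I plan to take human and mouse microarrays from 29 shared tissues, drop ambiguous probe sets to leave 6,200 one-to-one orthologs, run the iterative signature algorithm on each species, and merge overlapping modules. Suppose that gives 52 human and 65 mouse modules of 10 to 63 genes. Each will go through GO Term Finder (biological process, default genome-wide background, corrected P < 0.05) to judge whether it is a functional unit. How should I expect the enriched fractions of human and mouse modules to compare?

Let's start with what a module could contain by chance. We draw only from 6,200 orthologs, but test against roughly 20,000 genes. Conserved genes with clean probes tend to be better annotated and richer in core processes, so even random sets can look enriched. If a term covers 10% of our pool but 5% of the genome, ten hits in a 50-gene module gives a raw P near 0.0002 against the genome, versus about 0.025 against our pool. That can decide whether it survives correction.

We also have different annotations in each species, so identical ortholog sets can score differently, and the background bias needn't cancel. With 52 and 65 modules, we would need a gap of roughly 18 percentage points to distinguish the fractions anyway.

We should expect broadly similar fractions, both probably inflated, with strong tissue modules surviving correction and marginal ones doubtful. Any gap as planned cannot tell us which species has more functional modules. Let's use the 6,200 orthologs as the background, run size-matched random sets from that pool, and score both species against one shared annotation before comparing.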